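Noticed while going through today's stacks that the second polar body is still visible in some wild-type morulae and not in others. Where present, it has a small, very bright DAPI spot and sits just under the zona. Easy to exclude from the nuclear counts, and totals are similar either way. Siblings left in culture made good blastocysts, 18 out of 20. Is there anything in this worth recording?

No, this is normal and needs no more than a line in your methods. The second polar body often persists through cleavage and sometimes into the blastocyst, but it degenerates at different times in different embryos, and can also be hidden between cells. A small, very bright DAPI spot just under the zona is what you'd expect from its condensed chromatin. With similar cell totals and 18 of 20 siblings making good blastocysts, nothing suggests a problem.

What is worth writing down is your counting rule, so that it is applied the same way to every group. Something like "Polar bodies, identified by their small size, condensed DNA and position outside the embryo proper, were excluded from nuclear counts" would do. Save one clear example stack for anyone else who scores these.

If you later automate the counts or score cell death, keep the same exclusion, because a polar body can be segmented as a nucleus and can be TUNEL positive. A glance at the brightfield or a membrane stain usually settles a doubtful one. Otherwise, carry on counting as you are.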